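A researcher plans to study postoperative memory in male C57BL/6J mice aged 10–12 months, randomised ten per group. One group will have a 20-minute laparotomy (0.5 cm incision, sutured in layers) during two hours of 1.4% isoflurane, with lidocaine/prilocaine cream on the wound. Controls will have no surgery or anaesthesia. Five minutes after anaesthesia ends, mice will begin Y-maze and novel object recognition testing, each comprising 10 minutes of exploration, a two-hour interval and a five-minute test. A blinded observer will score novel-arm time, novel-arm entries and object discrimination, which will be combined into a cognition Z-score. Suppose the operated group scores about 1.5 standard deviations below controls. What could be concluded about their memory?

Both tasks require a mouse to learn during the first exposure, so its condition then matters as much as its condition at testing. Five minutes after two hours of isoflurane, mice may be moving but are likely still to be groggy, possibly cold, and carrying enough anaesthetic to impair encoding. Controls learn fully alert. Even complete recovery during the two-hour interval cannot restore information that was never acquired, and this could readily account for a difference of 1.5 standard deviations.

Wound pain and reduced movement add a second problem. Topical anaesthetic will not fully cover deeper abdominal pain, and novel-arm entries depend directly on activity. A discrimination ratio partly corrects for reduced exploration at testing, but cannot correct for poor familiarisation. Combining the measures preserves their shared bias, which blinding does not remove.

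The result would show poorer task performance immediately after anaesthesia and surgery, most likely with a large contribution from residual drug and reduced exploration. It would not establish a postoperative memory disorder or an effect of surgery itself. Training should begin after recovery, at roughly 24 hours or later, with adequate analgesia, an anaesthesia-only group, and confirmation of comparable locomotion and object exploration.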